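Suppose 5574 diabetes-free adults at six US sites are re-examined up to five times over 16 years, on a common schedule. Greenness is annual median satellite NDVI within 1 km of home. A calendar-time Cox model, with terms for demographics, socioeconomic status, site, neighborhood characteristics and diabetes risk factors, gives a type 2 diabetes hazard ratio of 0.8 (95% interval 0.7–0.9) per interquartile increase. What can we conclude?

The obvious reading is that adults with greener surroundings develop type 2 diabetes at a lower rate, by about 20% per interquartile increase in NDVI, with 10–30% compatible with the data.

Could differences between sites produce this? Sites vary in greenness and population, and a site term allows each its own diabetes rate while assuming that the ratios between sites stay constant over time. That term already absorbs their average differences, so the estimate comes mainly from comparisons within sites. To manufacture a hazard ratio of 0.8, site rates would have to diverge substantially over time, in step with changes in their relative greenness or in who remains under observation. Here everyone shares an examination schedule and calendar period, and annual greenness is fairly stable. Giving each site its own baseline hazard should therefore move the estimate very little.

The reading holds as an observational association: greener residential surroundings go with a roughly 20% lower hazard of type 2 diabetes, after adjustment for the measured personal and neighborhood factors.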